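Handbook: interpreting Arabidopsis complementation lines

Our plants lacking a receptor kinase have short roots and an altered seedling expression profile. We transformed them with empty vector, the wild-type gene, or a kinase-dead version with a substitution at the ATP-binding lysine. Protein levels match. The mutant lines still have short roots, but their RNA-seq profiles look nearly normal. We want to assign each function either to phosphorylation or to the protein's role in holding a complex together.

1. Measure the mutant's activity before interpreting its rescue. Compare phosphorylation of a known substrate with that in empty-vector plants, and dilute wild-type extract into knockout extract to confirm that you could detect less than 10% of normal signal. Some lysine mutants remain partly active. Mammalian LKB1 K78I reportedly keeps about a tenth of normal activity, and it can restore transcription and anti-PD-1 sensitivity without restraining tumor growth. Short roots likewise cannot prove inactivity, since root growth may simply demand more enzyme activity. Whether our mutant leaks has to be measured.

2. Include an allele shown to be inactive, at matched protein levels. If the lysine mutant passes step 1 as inactive, it will serve. Otherwise, mutate the magnesium-binding aspartate and assay that allele too. The LKB1 equivalent, D194A, resembles the knockout transcriptionally.

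3. Score roots and transcription separately, because their requirements may differ. Calculate (mutant − empty vector)/(wild type − empty vector), using log expression of genes that wild type clearly changes for the RNA-seq. Responses can saturate, so this fraction does not measure enzyme activity.

4. Read the alleles together. Rescue by only the partly active allele suggests that a little activity suffices. Rescue by neither suggests that more is needed. Rescue by both supports kinase independence.

5. Check localization and partner binding for any mutant that fails to rescue, because a damaged protein could lose its structural role as well. If a constitutively active substrate is available, its rescue of the knockout would further support catalysis.

6. Limit the claim to the alleles tested. If your only mutant is partly active, call it hypomorphic, list what it restores, and describe the split as consistent with different activity thresholds. Those thresholds are inferred, and scaffolding remains untested.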